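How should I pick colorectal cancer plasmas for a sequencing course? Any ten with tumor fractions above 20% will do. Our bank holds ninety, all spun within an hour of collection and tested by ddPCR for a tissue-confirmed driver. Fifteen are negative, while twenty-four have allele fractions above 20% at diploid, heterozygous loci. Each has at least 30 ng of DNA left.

Dilution by lysed white cells is the usual concern, but your prompt spins take care of that.

You would be letting one marker speak for a whole sample, which misleads when the marker goes missing and someone concludes that the material is missing too. Your negatives could indeed hold substantial tumor DNA, since ddPCR's detection limit doesn't cap tumor fraction. Finding out with ichorCNA would mean measuring its floor in held-out healthy and known low-burden plasma, because it can level off near 5% or fall to zero.

But you need any ten, and overlooking a rich sample costs you nothing. Double the allele fractions as usual, which puts those twenty-four above roughly 40%, and take the ten with the most DNA.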